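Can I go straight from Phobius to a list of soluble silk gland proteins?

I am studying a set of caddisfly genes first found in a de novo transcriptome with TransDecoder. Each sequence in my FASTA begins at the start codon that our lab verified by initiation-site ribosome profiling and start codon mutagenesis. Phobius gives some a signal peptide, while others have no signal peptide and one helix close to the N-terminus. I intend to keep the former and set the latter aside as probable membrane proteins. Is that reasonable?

Yes, that is reasonable. An early helix deserves suspicion when the beginning of the protein is only a software prediction. TransDecoder can open an ORF upstream of the real start, and the surplus residues can make Phobius read a signal peptide as a transmembrane segment. In that situation, you would trim to the closest methionine upstream of the helix and predict again before rejecting the protein.

Your sequences, however, already begin at experimentally verified start codons. Phobius is seeing the N-termini that the ribosome makes, so there is no artificial extension to remove. Cutting them would delete real residues and could make a true membrane anchor pass for a signal peptide.

You can therefore use the ordinary procedure.

1. Take the Phobius results for the sequences exactly as they stand. One run is enough.
2. Retain every protein with a predicted signal peptide, since these are your candidates for entry into the secretory pathway.
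3. Remove from that group any protein that also has a transmembrane helix. It is likely to stay in a membrane after its signal peptide is cleaved.
4. Put the proteins with an early helix and no signal peptide among the probable membrane proteins, as you proposed. Those with neither feature also stay off the list.
5. If you need the mature sequences, for example to design expression constructs, compare the cleavage sites with those from a second predictor such as SignalP. Inspect any disagreements individually.

Describe the outcome as the predicted soluble secreted proteins within your gene set. Phobius can still make ordinary classification errors, and some proteins with signal peptides remain in compartments such as the endoplasmic reticulum. The screen also cannot detect proteins that leave the cell without a signal peptide. Neither limitation is a reason to alter your start sites, so go ahead with the filter.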